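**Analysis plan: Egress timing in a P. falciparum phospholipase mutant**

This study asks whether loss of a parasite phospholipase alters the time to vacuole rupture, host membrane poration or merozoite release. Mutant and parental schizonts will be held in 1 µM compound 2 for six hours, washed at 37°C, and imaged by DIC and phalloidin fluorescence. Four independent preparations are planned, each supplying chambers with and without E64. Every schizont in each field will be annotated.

**Primary analysis.** Only E64-free chambers will contribute kinetic estimates. Although E64 simplifies scoring, it can approximately double the time to vacuole rupture and poration. Equal exposure need not cancel this bias, because the mutation may act through the drug's targets. Arms will be neither pooled nor rescaled.

**Window.** Acquisition will start four minutes after washout. An E64-free pilot of about 30 minutes will determine when it ends.

**Estimates.** For each event, we will calculate the mutant-minus-parent difference in median time from washout per preparation, then its mean and confidence interval. Host rupture will serve as the upper bound for unresolved poration. Cells ruptured in the first frame will be retained as left-censored, and the fraction never rupturing will be reported.

**Secondary analysis.** E64 chambers will establish whether poration occurs and whether any phenotype requires cysteine protease activity. The delay is not consistent across laboratories, and masking is weakly supported. We will therefore compare parental vacuole rupture times between arms, and test whether the between-line difference changes with E64 across preparations.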